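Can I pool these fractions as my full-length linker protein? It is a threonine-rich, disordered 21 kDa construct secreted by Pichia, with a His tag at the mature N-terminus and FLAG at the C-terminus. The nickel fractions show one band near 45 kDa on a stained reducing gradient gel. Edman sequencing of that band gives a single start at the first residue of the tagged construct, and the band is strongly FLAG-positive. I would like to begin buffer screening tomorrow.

Pool the fractions and go ahead with your screen, describing the product as full length with an apparent mass of 45 kDa.

A slow band from yeast medium deserves suspicion when its only credentials are nickel binding and reaction with an antibody against the target. Disordered proteins are easily clipped, and O-linked sugars can make a shortened chain run above the intact protein's calculated mass. Such a piece can even reach the eluate after losing its tag, probably by binding through its own histidines.

You already have evidence for both ends of the material in this band. The single Edman start places the beginning where you designed it, and the FLAG signal shows that the chain extends to the far end. There is therefore no reason to make new constructs or move to a protease-deficient strain.

Combine the clean fractions, remove the imidazole and measure the concentration as you normally would. Use the sequence-derived mass when converting polypeptide weight to moles. Disorder and glycosylation could both contribute to the slow migration, but you need not separate their effects to choose a buffer.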